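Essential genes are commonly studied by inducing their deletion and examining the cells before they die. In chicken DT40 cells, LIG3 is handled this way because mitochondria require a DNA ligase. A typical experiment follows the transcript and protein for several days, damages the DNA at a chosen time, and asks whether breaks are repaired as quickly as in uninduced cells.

Set the time of the repair experiment by measuring ligation activity. It is nearly gone within two to three days of induction, whereas the western band remains after apoptosis begins around day 4. An investigator who waits for the band to vanish misses the usable interval.

Each day, score apoptosis and incubate whole-cell extract with a linearized plasmid bearing cohesive ends. Resolve the deproteinized DNA on agarose, divide joined products by products plus remaining substrate, and compare with a dilution series of control extract. Loss is convincing when tenfold more extract remains inactive and purified LIG3 restores joining. Then measure repair while the cells are still healthy, generally on days 3 and 3.5.

Crude extract suffices because this reaction depends mainly on LIG3. Intact cells behave differently: LIG4 seals most double-strand breaks and LIG1 supports alternative end joining, so an inactive extract can accompany normal repair.

The gap between band and activity rests on one cell system and one antibody, and other laboratories' findings are mixed. Follow both in a pilot induction before adopting this schedule.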